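# Telling retrocopies from complete gene duplicates

When extra gene copies are missing from the reference, coverage can misrepresent their structure. In the cichlid Metriaclima lombardoi, some genes in B chromosome carriers show excess coverage only in exons with 100 bp reads, as intronless retrocopies would. Yet long reads can reveal copies that retain their introns, with high coverage across the gene and more variation in introns than in exons. With short-read coverage alone, expect some complete duplicates to look like retrocopies.

One possible explanation, which has not been directly tested, is that the introns are too divergent for short reads to align. Individuals might also carry different mixtures of retrocopies and complete duplicates, so take both read types from the same individual. Always compare noncarriers, because ordinary chromosomes can hold duplicates too.

Long reads can mislead in the opposite direction. With genomic aligners such as NGM-LR or BLASR at standard settings, they can miss a retrocopy that short reads detect. Add a separate pass with the splice-aware aligner GMAP. It can recover the retrocopy, but expect it to leave most ordinary genomic reads unmapped, so keep the standard alignment too.

These expectations rest on a single long-read dataset. How often either problem occurs is not established, nor is whether they extend to other species, high-accuracy long reads or newer aligners.

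Coverage remains a workable way to find amplified sequence. Divide each sample's depth by its genome-wide mean, then calculate the carrier-to-noncarrier ratio R. For a single-copy diploid locus, estimate extra copies as 2R − 2. If noncarrier scaled coverage is below 1, use twice the carrier's scaled coverage instead. Requiring R of at least 3 screens out simple duplications but misses sequences with fewer than four extra copies.

Before naming the structure, compare long reads from carriers and noncarriers, aligned both ways:

- If carriers have excess coverage across introns and exons, report intron-containing copies.
- If the excess is confined to exons that join directly, the usual retrocopy reading is right.
- If both intron excess and direct exon joins occur, report a mixture.

If you cannot run the check, or the structure stays unresolved, report only that the exons are amplified.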